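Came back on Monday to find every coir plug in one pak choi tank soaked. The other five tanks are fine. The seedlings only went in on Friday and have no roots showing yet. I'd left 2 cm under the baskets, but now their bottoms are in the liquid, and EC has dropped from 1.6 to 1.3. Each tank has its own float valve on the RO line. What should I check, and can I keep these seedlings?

That tank's float valve is almost certainly letting in too much water. RO water would both raise the level and dilute the feed, and your EC drop suggests about a quarter more volume.

Lower the level to restore the 2 cm gap, then lift the float by hand. If it still drips, isolate the line and rinse any grit from the valve seat, replacing the washer if it's worn. If it shuts off cleanly, look for a slipped adjustment, an arm catching on something, or a float with water inside. Mark the level and check it the next morning, since slow seepage is easy to miss. If it rises again, close that supply and top up by hand until you can replace the valve. Bring the EC back to 1.6 with nutrient stock, then check the pH.

The seedlings are very likely worth keeping, and it's normal to see no roots after three days. Stand the plugs on paper towel for ten minutes or so without squeezing them, then put them back with gentle air movement. Keep them just moist until roots reach the solution.

Discard any that collapse or have a pinched, brown stem base, and sow a few spares today. If this is an experiment, record which tank flooded in case it lags.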